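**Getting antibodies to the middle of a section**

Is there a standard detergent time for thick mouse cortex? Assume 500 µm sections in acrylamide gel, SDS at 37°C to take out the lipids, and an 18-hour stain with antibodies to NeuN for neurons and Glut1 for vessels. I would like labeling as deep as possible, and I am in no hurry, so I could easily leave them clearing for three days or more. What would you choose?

**Best answer**

Make two days your starting point. With that tissue and procedure, both antibodies label less deeply after three days than after two, so waiting costs you depth.

Labs don't all find this, so check yours. Clear matched sections for one, two and three days, plus any longer time you favor. Wash, stain and image them identically through their full thickness. Compare brightness above background and the depth where it falls to half maximum, as weak binding can fake penetration. Keep the longer time if it's no worse, and otherwise use the best shorter one that lets you image the center.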